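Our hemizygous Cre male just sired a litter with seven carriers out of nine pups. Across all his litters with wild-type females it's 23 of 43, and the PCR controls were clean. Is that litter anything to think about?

No, that litter is ordinary sampling variation. A hemizygous male passes the transgene to each pup with a probability of one half, and seven or more carriers out of nine will turn up in about 9% of litters that size. A split at least that lopsided in either direction happens about 18% of the time, so you should expect to see one fairly often in a working colony.

His overall record is the better guide, and 23 of 43 is 53%, about as close to the expected half as you could ask for. He clearly isn't homozygous, since he has produced 20 noncarriers, and the total doesn't suggest two independently segregating insertions, which would give about 75% carriers. With clean PCR controls, there's no reason to regenotype the litter either.

Keep breeding him and use the pups as usual. When planning cohorts, continue to budget on half being carriers, with a litter or so to spare, since two out of nine is just as likely next time as seven.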